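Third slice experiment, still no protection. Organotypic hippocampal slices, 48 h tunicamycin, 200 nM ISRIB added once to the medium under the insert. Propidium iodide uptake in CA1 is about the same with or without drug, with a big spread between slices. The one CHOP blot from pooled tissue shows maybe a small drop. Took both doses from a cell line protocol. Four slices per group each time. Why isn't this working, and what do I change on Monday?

My best bet is that the insult is too strong for ISRIB, which works best at modest eIF2α phosphorylation and loses effect under heavy stress. Exposure comes next, since 200 nM may fall short inside a slice. It is also possible that ISRIB is working but doesn't protect, because restoring translation can worsen ER load. With four variable slices, you could easily miss a partial rescue anyway.

On Monday, run a pilot with vehicle and tunicamycin at your current dose, a third and a tenth, each with 0, 200 nM or 1 µM ISRIB. Pretreat for two hours, match DMSO and blot for ATF4 at about eight hours. Add puromycin for the last 30 minutes and blot for that too, since in neurons ISRIB can partly restore translation while ATF4 and CHOP stay high. That varies between preparations, so check both in your slices. Warm the ISRIB stock and check for crystals, as it precipitates readily.

Then test survival where translation recovers or ATF4 is suppressed, aiming for about half-maximal death and refreshing the drugs at 24 hours. Image PI beforehand to exclude damaged slices, and normalize to a final maximal kill with NMDA. Use eight to twelve slices per group across several inserts, spreading each animal across treatments and treating animals as replicates.

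If ISRIB acts only at lower tunicamycin, the stress was too strong. If it needs 1 µM, exposure was limiting. If neither readout responds, try fresh ISRIB alongside a PERK inhibitor. If either responds and death persists, ISRIB probably doesn't protect in this model.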